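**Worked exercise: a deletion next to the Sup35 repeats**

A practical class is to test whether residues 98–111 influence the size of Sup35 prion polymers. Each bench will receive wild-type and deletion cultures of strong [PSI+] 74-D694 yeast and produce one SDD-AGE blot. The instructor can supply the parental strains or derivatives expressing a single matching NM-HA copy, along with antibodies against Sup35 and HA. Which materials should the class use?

The class should use the parental strains, with comparable Sup35 levels, and the Sup35 antibody. The deletion's smear runs slightly higher, indicating larger polymers. In the NM-HA derivatives that difference is lost, so students would wrongly conclude that these residues have no effect on size. Extra chaperone binding to the fragment may be responsible, although a direct effect on the polymers is also possible. If the course requires HA detection, supply allele-matched, full-length tagged Sup35, after confirming that it gives the same shift as the parental pair.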